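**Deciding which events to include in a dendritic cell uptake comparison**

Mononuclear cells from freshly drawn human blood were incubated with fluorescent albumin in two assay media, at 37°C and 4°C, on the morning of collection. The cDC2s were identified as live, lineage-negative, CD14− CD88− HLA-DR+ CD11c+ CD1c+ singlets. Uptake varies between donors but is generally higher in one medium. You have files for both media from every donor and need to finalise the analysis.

**Decision:** Keep the established blood cDC2 gate and make a paired comparison.

An extra exclusion is needed when cDC2s are grown from mouse bone marrow with FLT3L for roughly eight to ten days. In that system, CD115+ CX3CR1+ precursors may occupy half the conventional gate and dominate its uptake despite priming poorly. Functional cDC2s are then sorted as negative for both markers.

Your cells came directly from human blood, so the culture that generates that mixture was never involved. No counterpart of that population has been established in vivo. Importing the exclusion untested could discard genuine human cDC2s and change the population you meant to measure.

**Analysis:** Work through the files as usual.

1. Check compensation with single-stained controls, paying attention to spillover from albumin into the identification channels.
2. Remove debris, doublets and dead cells, then apply your lineage and monocyte exclusions. Make sure that the lineage step removes B cells, since some express CD1c.
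3. Select HLA-DR+ CD11c+ CD1c+ events, using the same boundaries for all tubes from a donor.
4. Confirm that viability and cDC2 recovery are comparable between media and that each tube has enough events for a stable median.
5. For each donor and medium, calculate net uptake as median fluorescence at 37°C minus median fluorescence at 4°C. The cold tube estimates background and surface binding.
6. Calculate the difference between media within each donor. Plot the pairs and report the average difference with a confidence interval, treating donors as the independent replicates.

**Reporting:** Describe the outcome as albumin uptake by blood cDC2s and state the gate. Variation between people is expected, and pairing accounts for their different baselines. Any claim about T cell priming would require its own assay.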